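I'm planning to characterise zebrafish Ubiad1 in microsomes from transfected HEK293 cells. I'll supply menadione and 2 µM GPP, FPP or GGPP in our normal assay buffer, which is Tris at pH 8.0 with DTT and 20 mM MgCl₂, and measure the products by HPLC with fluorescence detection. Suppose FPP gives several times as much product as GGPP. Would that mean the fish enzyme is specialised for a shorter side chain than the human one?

Calling it specialised would credit the protein with a preference that might come from the buffer. With human UBIAD1 in insect-cell microsomes, added magnesium lowers MK-4 formation from 100 nM GGPP and raises product from FPP and GPP up to 30 mM. Results do differ between labs, and the purified, yeast-expressed human enzyme is stimulated by magnesium at 10 µM GGPP and prefers pH 7.0. With your species, host and donor concentration, this is a risk to check as follows.

1. Prepare the buffer without MgCl₂. Include microsomes from empty-vector cells, so that you can subtract the host's own activity, and calibrate each product's detector response.

2. Run each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, plus your usual 20 mM, holding protein, substrates and time constant. This step matters most, because a single concentration cannot reveal curves that run in opposite directions. Don't read activity at zero as metal independence, as microsomes can retain magnesium.

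3. Where activity changes, substitute NaCl at the same ionic strength, such as 30 mM NaCl for 10 mM MgCl₂. If it does much the same thing, the effect is not particular to magnesium.

4. Compare pH 7.0 and 8.5 with your present buffer, and confirm the magnesium response at the pH you choose.

5. Rank the donors both under shared conditions and at their own optima, giving the magnesium concentration for each value.

6. Put human UBIAD1 through the same procedure, in the same host and at the same donor concentration, since a claim about species needs a matched comparison.

For later assays, leave magnesium out of reactions that it suppresses and supply it to those that it stimulates. If FPP's lead disappears at low magnesium, report a preference that depends on conditions. If it persists across the series and at the optima, while the matched human enzyme favours GGPP, report that the fish enzyme prefers the shorter donor in your assay.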